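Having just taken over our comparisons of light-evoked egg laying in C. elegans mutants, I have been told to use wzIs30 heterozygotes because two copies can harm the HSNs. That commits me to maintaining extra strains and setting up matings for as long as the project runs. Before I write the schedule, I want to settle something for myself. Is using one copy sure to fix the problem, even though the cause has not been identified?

It is not guaranteed in every mutant, but it is a workable fix and the right default. Some homozygotes develop abnormal HSNs, and a small percentage are visibly unable to lay properly. Heterozygotes have normal-looking HSNs, and one copy reliably evokes laying in controls. The morphology rests on what people see at the bench, with no counts behind it, so I cannot quote a residual defect rate.

The unidentified cause doesn't worry me. If it is excess expression, one copy lowers the dose. If it is a recessive mutation at or near the insertion, the other chromosome covers it.

The alternatives are weaker. Putting two copies in every strain cancels the damage only if all backgrounds are equally susceptible, which is unsettled. In a more susceptible mutant, I could mistake poor development for poor signaling. Discarding visibly defective homozygotes works for some comparisons, but becomes confounded whenever a mutation causes retention itself.

For each genotype, then, I need a strain homozygous for wzIs30 and a strain without it, both homozygous for lite-1 and every other mutation involved. I will grow them at 20°C, mate transgenic males to nontransgenic hermaphrodites, and take progeny with the fluorescent marker.

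For food, I will dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture, seed 200 μl per 60 mm NGM plate, and grow the lawns for 24 hours at 25–37°C, alongside no-retinal controls. Late L4 hermaphrodites go onto these plates, and 24 hours later I count eggs during 60 seconds of 470 nm light at 3.2 mW/cm².

An unexpectedly weak response will prompt me to inspect HSNs in unselected animals of the assayed genotypes. I expect them to look normal, and will change the transgene if it is deforming them even at one copy. Since selfing regenerates homozygotes, I am scheduling fresh crosses before every assay.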